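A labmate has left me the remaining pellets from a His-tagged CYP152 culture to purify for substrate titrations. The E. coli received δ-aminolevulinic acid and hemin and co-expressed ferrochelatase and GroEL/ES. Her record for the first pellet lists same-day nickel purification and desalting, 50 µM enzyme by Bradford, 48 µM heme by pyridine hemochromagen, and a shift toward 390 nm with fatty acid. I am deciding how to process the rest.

Overexpressed CYP152 sometimes emerges about half empty despite supplementation, and then a 16-hour hemin incubation of the lysate is worth the delay. Here, though, 48 divided by 50 gives 96% occupancy for the same culture, and the substrate response supports heme being in the active site. There is almost no apoprotein to fill. I will follow her same-day procedure: lyse, clarify, bind to Ni-NTA, wash with 50 mM imidazole, elute with 250 mM, and desalt. After the usual heme and protein measurements, I can start the titrations.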